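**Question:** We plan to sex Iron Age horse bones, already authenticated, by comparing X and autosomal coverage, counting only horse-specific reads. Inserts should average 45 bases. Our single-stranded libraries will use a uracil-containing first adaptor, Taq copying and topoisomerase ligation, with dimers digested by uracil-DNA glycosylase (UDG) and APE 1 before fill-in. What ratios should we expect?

**Best answer:** Most people would worry about DNA from the excavators, but counting only horse-specific reads takes care of that.

More interesting is that your sample sits through a digestion aimed at something else. Such steps mislead when they also remove the thing being measured. UDG attacks ancient DNA's own uracils, and in this protocol it can wipe out the 3′ C-to-T signal despite prior copying, leaving 5′ damage, yield and mapping looking normal. Someone authenticating these bones would want an abasic dSpacer in place of the adaptor's uracil, and neither enzyme.

You may well lose that signal too. However, your bones are authenticated, and your answer comes from relative chromosome coverage. UDG acts on X and autosomal fragments alike, so it cannot make two X copies look like one. Keep the digestion, and expect ratios near 1 for females and 0.5 for males.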